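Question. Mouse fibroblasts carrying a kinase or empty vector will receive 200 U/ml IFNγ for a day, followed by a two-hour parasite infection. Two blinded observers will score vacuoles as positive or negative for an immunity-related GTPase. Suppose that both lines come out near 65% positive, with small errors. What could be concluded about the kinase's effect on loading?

Model answer. The comparison uses one large input and an all-or-none output. Outputs that have levelled off barely register changes underneath. For example, a large drop in active reagent may hardly slow chemical modification of an ion channel, probably because exposure of the site sets the pace.

Here, 65% may itself be a plateau. Strong induction can conceal inhibition, probably through excess GTPase, and depleted vacuoles still score positive, so the kinase could be wrongly cleared.

We could conclude only that the positive fraction is unchanged at this dose. To resolve loading, titrate IFNγ to near threshold, trying 3, 1, 0.3 and 0.1 U/ml, and add an inactive kinase control. Select vacuoles without viewing the GTPase stain, measure their intensities, and accept a negative only if it holds across the responsive range.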